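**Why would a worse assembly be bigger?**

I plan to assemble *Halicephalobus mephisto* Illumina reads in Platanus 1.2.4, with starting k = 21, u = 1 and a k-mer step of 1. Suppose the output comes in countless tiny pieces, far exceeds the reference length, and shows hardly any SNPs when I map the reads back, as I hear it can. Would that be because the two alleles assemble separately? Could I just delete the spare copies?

Separately assembled alleles are a possible cause, but that is unproven, and other SNP-poor extra sequence could look the same. Don't delete contigs as alleles on that evidence.

The effect itself is real. That setting inflates this worm's assembly by about half, chiefly in pieces below 1 kb, while real sequence goes missing. Filtering then costs you genes too.

Use a step between 2 and 30 instead. Keep the new assembly if its length holds up between 200 bp and 1 kb cutoffs and its read-mapped SNPs per base approach GenomeScope's raw-read estimate.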